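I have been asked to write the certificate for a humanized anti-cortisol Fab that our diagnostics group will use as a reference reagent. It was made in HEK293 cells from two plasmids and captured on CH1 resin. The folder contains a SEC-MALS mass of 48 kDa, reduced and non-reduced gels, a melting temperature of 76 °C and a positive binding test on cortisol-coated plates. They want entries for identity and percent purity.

Before signing, I should ask what else could produce this folder. BiP normally holds back a heavy chain that lacks a light chain, but certain humanized sequences pair with themselves and get secreted. Two Fd (VH-CH1) chains make a disulfide-linked protein of roughly 50 kDa that binds CH1 resin, halves on reduction and melts in the Fab range. My physical data fit that equally well, and the plate signal only requires some Fab to be present. This behavior is known in CHO cells. Its rate in HEK293 is not established, so I have to check directly.

The deciding measurement is non-reduced intact LC-MS. I will sum the mature chain masses for Fd–light, Fd–Fd and light–light, take off 2 Da for each disulfide, allow for modifications and search for all three. A reduced spectrum showing both chains would not do, because a mixture gives both too.

Next, I will request a transfection with the heavy-chain plasmid alone, purified in the same way. Plenty of clean dimer would show that this sequence is susceptible in our host and give me a standard. It would not tell me how much is in the reference lot.

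For that number, I will separate the lot's reduced chains and calibrate their responses to get the molar Fd:light ratio, R. If Fab and Fd dimer are the only species, the dimer fraction is (R−1)/(R+1). A ratio of 1.5, for instance, would mean 20% dimer, which I should not count as active reagent.

Should I find any, I will ask for a new lot with extra light-chain plasmid, starting at a fivefold excess. Light-chain affinity capture ought to remove dimer too, though that is reasoning I would need to verify. Mutating interface residues in heavy-chain CDR2 or CDR3 is a last resort because it changes the reagent. Any change means repeating intact mass and binding.

For now, purity stays blank, and identity reads "consistent with Fab, Fd homodimer or a mixture."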